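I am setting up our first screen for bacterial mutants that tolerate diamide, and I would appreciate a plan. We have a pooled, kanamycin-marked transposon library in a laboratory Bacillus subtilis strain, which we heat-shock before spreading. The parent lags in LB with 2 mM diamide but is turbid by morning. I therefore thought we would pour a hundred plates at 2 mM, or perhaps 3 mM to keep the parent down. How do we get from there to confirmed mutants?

Your 2 mM figure comes from liquid culture, but your selection asks single cells to grow on agar. Diamide is spent as it reacts with thiols, so that turbid culture probably cleared it before growing. On a plate, diffusion replenishes it around each cell. Even a fifth of your broth dose may stop every colony, mutants included.

1. Start with a small batch of fresh LB-kanamycin plates at 0, 50, 100, 200, 300 and 400 µM. Add diamide to cooled agar and protect the plates from light.
2. Heat-shock and spread the library exactly as you will for the screen. Try 100 µL of undiluted culture at OD600 near 3, and incubate at 37 °C.
3. At 40 hours, select the dose with separate colonies and no satellites. It may well be 200 µM, with 100 too permissive and 400 too harsh. Those values come from a single strain, and heat shock and antibiotic may contribute, so trust your own plates. If growth appears only without diamide, go lower, since extra incubation risks spontaneous mutants.
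4. Set the plate number from the pilot's colony yield. Multiply kanamycin-resistant CFU/mL by the total volume spread to get cells screened. Siblings mean that independent insertions will be fewer.
5. Run the screen, picking onto diamide-free kanamycin agar at 16, 24 and 40 hours.
6. Retest every pick, as most will resemble the parent. Here 2 mM is appropriate: inoculate 200 µL of LB containing it with 10 µL of overnight culture, keep densities consistent, and time growth to OD600 0.5 over 30 hours.
7. Run at least three parental wells per microplate. Keep mutants more than one standard deviation faster than the parental mean, ranked by mutant time over parental time.
8. Map the insertions and confirm them as clean deletions at several doses, because rankings can shift.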